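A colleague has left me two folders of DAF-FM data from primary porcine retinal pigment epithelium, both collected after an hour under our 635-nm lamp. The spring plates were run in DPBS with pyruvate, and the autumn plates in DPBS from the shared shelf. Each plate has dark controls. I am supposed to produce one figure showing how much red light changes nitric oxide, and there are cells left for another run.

Most people would normalize each plate to its dark wells and average the lot. That assumes fuel only rescales brightness, when it can change the effect itself. I should anticipate a gain of around 15% with pyruvate and none in bare DPBS, while succinate could even produce a loss. Pooling would give me a number describing neither buffer.

So I will keep the folders apart, computing 100 × (light − dark)/dark at matched times and plotting raw counts underneath. If autumn's controls are much dimmer, its percentages deserve extra caution.

Season and buffer are confounded, and this fuel dependence is known from just one line, wavelength and probe. The spare cells can settle it. I will split a plate between DPBS with and without 8 mM sodium pyruvate, using 5 µM DAF-FM diacetate, 37°C, the unchanged light dose and foil-covered partners for both. Readings will start immediately and continue for several hours, with scavenger and lit cell-free controls.

The figure gets one panel per buffer, and pyruvate goes into our standard recipe.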